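A fly anatomist would naturally assume that measuring the brain's named compartments will reveal where males and females differ most. But the most strongly male-enlarged regions cut across those boundaries, and get lost among tissue that is alike in both sexes.

A bone specialist might likewise trust the yes-or-no fracture question in Canada's FRAX risk calculator. Yet that answer lumps several old fractures together with one, and underestimates risk for people with several. In each case, a ready-made category buries a distinct part.

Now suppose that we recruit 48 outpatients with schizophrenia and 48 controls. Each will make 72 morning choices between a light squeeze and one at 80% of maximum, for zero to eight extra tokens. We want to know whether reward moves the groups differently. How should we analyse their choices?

Our ready-made category is diagnosis, and its distinct part is the people who squeeze hard every time. What no analogy could tell you is that they can make up about a quarter of patients but under a tenth of controls. Patients can then seem to work harder for little, while any shortfall at high reward among the remainder may be hidden.

Not every lab finds this, so look for yourselves. Don't count on random effects to soak it up. Plot everyone separately, flag always-hard and always-easy responders, and compare their frequencies by group with Fisher's exact test. Specify a primary analysis in advance, then report the same mixed logistic regression with and without the flagged participants.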